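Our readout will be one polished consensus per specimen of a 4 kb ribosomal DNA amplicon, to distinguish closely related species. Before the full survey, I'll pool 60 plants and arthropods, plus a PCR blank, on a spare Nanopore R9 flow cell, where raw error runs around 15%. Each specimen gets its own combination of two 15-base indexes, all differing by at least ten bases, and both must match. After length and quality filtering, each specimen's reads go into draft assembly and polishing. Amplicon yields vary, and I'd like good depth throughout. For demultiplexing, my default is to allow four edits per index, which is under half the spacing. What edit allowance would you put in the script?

The allowance decides which reads enter each assembly, so it needs to deliver enough reads, predominantly from the right specimen. With independent errors at 15%, a 15-base index averages just over two errors. Requiring both indexes then retains roughly 36% of reads at two edits, 68% at three and 88% at four.

That favours four if reads are scarce, but a consensus needs only about 30 to 100, after which systematic R9 errors limit further gains. Your spare cell's output is unknown, but even 100,000 filtered reads would give about 600 per specimen at two edits, and 60 for one at a tenth of the average yield.

Would the extra reads be harmless anyway? Being under half the spacing guarantees a unique match only when that spacing is measured in edits. Indexes differing at ten positions can be considerably closer once insertions, deletions and flexible alignment ends are allowed. Requiring both helps, but wherever combinations share an index, one miscall can move a read to another specimen.

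Uneven yields make that matter. If a strong amplicon outnumbers a weak one a hundredfold, leakage of 0.5% supplies about a third of the weak specimen's bin. Those are real rDNA reads, so many will pass your filters. Polishing should outvote a few strays, but a substantial share could seed the draft or blur differences between relatives, and a failed PCR could yield a convincing consensus of the wrong species. The leakage rate is unmeasured, but it most threatens the weak specimens you hoped to rescue, whereas low depth is visible and fixable.

I would put two edits per index in the script, with both required. Check the blank and any unused index combinations for background, and rerun specimens with too few reads or counts near that background.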